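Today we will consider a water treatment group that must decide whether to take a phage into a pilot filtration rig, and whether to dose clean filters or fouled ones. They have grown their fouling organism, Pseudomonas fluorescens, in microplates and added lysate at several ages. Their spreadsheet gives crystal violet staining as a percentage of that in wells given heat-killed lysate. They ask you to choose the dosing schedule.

Notice that every percentage has heat-killed lysate in its denominator. That material can promote biofilm even though it makes no plaques. If it does so here, removal will look better than it is, and stimulation may disappear from view.

Imagine that heated lysate multiplies biomass by 1.5 and an early live dose multiplies it by 1.2. Divide one by the other and you get 0.8. You would recommend a schedule that adds 20% to the fouling, believing that it takes 20% away.

So you need a new plate before you choose. First, seed wells with 200 µL of culture at an OD600 of 0.15. For every strain and dosing time, assign three groups. P receives 10 µL of live stock, about 10^6 PFU. H receives 10 µL of heated stock at the same dilution. U, the group that matters most, receives 10 µL of plain medium.

Second, represent clean filters by dosing separate wells at 0, 3, and 6 hours and staining at 24 hours. Represent fouled filters by dosing day-old films and staining at intervals over the next day. Always read OD600 before staining.

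Third, subtract blanks and average each group within each independent experiment. Report 100 × (P − U) / U for live stock and 100 × (H − U) / U for heated stock.

Fourth, inspect H/U. Laboratories do not all see this effect, so you must check for it. A ratio near one at every dosing time supports the original spreadsheet.

Finally, choose a schedule for which P falls reproducibly below U. If an early dose increases staining, infection may still have worked, so look for reduced OD600 and use microscopy to find dead cells and extracellular DNA. If no schedule beats plain medium, these plates give you no reason to start the pilot.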